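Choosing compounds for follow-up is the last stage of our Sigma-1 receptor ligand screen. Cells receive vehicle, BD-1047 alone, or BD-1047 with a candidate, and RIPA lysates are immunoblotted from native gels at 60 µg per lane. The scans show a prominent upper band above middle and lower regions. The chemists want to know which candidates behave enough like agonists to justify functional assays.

1. Establish which signal is receptor before ranking anything. Run knockout beside wild-type lysate on the native gel, and keep only regions that disappear. The upper band is probably background, however clean the antibody looks on SDS-PAGE. Including it compresses drug effects, so a useful compound could be discarded.
2. Add lanes at 25 µg. Background should weaken, although weakening alone is not proof.
3. Check that three hours of antagonist moves signal from the lower region (protomers, P) into the middle (oligomers, O). This supports both assignments.
4. Score each lane as O/(O+P), leaving the upper band out of both terms.
5. Compare co-treated cells with antagonist alone, because untreated receptor is already mostly protomer in RIPA. Start with 0.05 µM BD-1047, titrate candidates up to a 1,000-fold excess, and include PRE-084 as a positive control.
6. Advance candidates that reproducibly lower the score. Functional confirmation remains necessary, since high doses of lipid-like compounds may disturb membranes. The band assignments rest on limited evidence, so repeat step 1 whenever conditions change.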